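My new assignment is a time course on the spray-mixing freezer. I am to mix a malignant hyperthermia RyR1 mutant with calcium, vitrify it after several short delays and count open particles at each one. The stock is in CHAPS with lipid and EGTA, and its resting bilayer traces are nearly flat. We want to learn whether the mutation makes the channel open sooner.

I can't assume that time zero is closed. CHAPS with lipid might already have opened most of this mutant, even if wild type stays shut, and I would mistake that for speed. Flat resting traces can't warn me, so I'll compare both proteins in bilayers at 40 nM free calcium with 2 mM ATP. A much livelier mutant would make an open baseline plausible. Since evidence across mutations is sparse, I'll first freeze both without added calcium, under identical conditions. Every later fraction needs its matched wild-type value, and none represents opening in muscle.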